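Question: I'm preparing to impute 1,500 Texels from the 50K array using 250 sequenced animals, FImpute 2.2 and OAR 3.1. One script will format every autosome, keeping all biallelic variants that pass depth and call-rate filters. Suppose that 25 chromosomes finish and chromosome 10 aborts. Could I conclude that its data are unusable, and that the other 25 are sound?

Best answer: You would be reading a pass or fail for a large job as a verdict on everything inside it. When data are processed as one unit, a small intractable piece can bring down the lot, while another difficult piece may just yield wrong answers silently.

In imputation, the difficult pieces are stretches crowded with sequence variants but short of array markers. They probably reflect duplications, assembly errors or extreme polymorphism. One can abort a chromosome in FImpute, and on your assembly the known candidate is 70–74 Mb of chromosome 10, though panels may differ. You would therefore risk discarding a mostly good chromosome while trusting bad patches on the others.

Find those stretches before running. Tally variants and markers in each megabase and compare them with the chromosome's median. Take 70–74 Mb out of the chromosome 10 reference, targets and map, and renumber the indices. The remainder should then run, with the gap reported as untested. Leave in suspect regions that don't block a job, such as 25–28 Mb on chromosome 20, but flag them, and distrust any window whose cross-validated correlation is under about 0.7.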